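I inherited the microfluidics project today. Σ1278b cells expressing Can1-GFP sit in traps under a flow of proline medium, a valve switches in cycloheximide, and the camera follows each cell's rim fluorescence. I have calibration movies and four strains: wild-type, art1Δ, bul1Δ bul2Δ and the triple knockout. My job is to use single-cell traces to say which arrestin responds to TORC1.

What worries me is the feed bottle. Cells in a trap are still growing on proline, where cycloheximide can pull Can1 inside without any of these three adaptors. I could collect four falling traces and wrongly dismiss every candidate, however fast I film.

I will therefore grow and perfuse the cells with 10 mM ammonium sulfate as their only nitrogen, at pH 6.1. The drug pushes TORC1 above its ammonium level, so I still have a stimulus. I must also keep arginine, lysine and histidine out of every reservoir, since they could bring Art1 into play.

After galactose induction, I will flow 3% glucose for an hour, then add 50 µg/mL cycloheximide for three hours, keeping drug-free channels alongside. I will plot mean rim intensity over mean interior intensity, and I expect the drop to need Bul1/2.

The proline effect rests on few data, so I will spare a channel to test the triple knockout there. If the project must stay on proline, the valve should deliver ammonium instead, and I will need ypt6Δ strains to block recycling.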